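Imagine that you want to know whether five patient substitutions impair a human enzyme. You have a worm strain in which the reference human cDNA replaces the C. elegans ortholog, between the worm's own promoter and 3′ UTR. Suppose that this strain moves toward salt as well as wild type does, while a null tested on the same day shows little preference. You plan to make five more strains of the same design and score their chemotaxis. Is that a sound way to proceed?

It is, and the reference strain tells us why. There are cases in which this design misleads. Human PTEN placed between the daf-18 promoter and 3′ UTR can look like a deletion even when it is correctly inserted and transcribed. Yet it rescues at least partly when the locus has an upstream GFP::T2A, the unc-54 3′ UTR and a retained selection cassette. The warning sign is a reference that behaves like the null.

Now look at our reference. It matches wild type, and the null beside it shows that the assay could detect a loss of function that day. This layout already supports rescue, so rebuilding it would solve nothing.

Put the five substitutions into the existing design, along with a known inactive variant, which should resemble the null. For each plate, subtract the control-zone count from the salt-zone count and divide by their sum, treating plates as replicates. Keep the native promoter and 3′ UTR, and judge each variant against the reference assayed beside it.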